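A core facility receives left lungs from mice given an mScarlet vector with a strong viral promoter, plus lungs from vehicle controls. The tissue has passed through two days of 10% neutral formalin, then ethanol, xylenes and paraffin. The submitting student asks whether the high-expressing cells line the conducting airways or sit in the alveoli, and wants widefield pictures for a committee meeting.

Let a cell's original fluorescence be S, the fraction surviving processing be f, and tissue background be B. Its brightness in the section is then fS + B, while a matching control cell gives B.

Detection requires only that fS clearly exceed the variation in B. Going straight to antibodies assumes that f is zero. Yet a small f can suffice when S is large, which is why abundant mScarlet and TagGFP2 can remain visible in lungs processed this way. Heat retrieval may push f toward zero, so observation should come first.

The procedure follows. Melt the wax briefly near 60°C, and use 3-minute baths of xylene, fresh xylene, 95% ethanol, 75% ethanol and water. Mount in aqueous DAPI antifade. Record the red channel below saturation, estimate B from vehicle lungs at unchanged settings, and accept cell-shaped signal well above it.

The value of f is unknown, and mixed results between labs suggest that it is sometimes nearly zero, which no expression level can rescue. Test your conditions by immunostaining the section next to a directly imaged known positive. Because cells with small S disappear into B, weak or absent signal also calls for staining a neighbour.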